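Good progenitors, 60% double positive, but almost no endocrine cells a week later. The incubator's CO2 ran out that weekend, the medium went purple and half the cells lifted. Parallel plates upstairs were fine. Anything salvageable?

Probably not for a real experiment. A weekend of alkaline medium with half the cells lifting is enough to explain the failed endocrine induction, and the healthy plates upstairs say your cells and reagents were fine. I'd write these off and leave the protocol alone.

The upstairs plates are your salvage. If they're from the same differentiation, carry them forward and divide them among your most important readouts. Start a replacement run now, or thaw banked progenitors if you have any.

If the damaged cells are precious, stain one well for PDX1, NKX6.1 and chromogranin A, with a viability dye, alongside an upstairs well. If plenty of live double positives remain, you could reaggregate them with 10 µM Y-27632 overnight and repeat endocrine induction, checking after a week. Expect a poor yield, and keep them out of any comparisons. If NKX6.1 has gone, bin them.

Before reusing the incubator, confirm its CO2 with an independent meter and check for leaks if the cylinder emptied early. Flag any other cultures that were inside that weekend. An automatic cylinder changeover or a remote alarm is worth asking for, and a Friday gauge check will help in the meantime.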